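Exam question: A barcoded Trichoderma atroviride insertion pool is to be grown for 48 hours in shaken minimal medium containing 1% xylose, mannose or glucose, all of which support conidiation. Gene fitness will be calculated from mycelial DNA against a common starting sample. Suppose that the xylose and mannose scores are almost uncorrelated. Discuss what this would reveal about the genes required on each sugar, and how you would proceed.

Model answer: Disagreement between conditions is informative only if repeats of one condition agree. That is doubtful whenever competitors form continuous structures, because without dispersal and remixing, the final census may record who started well by chance more than who grows well by genotype.

Here the structures are fusing hyphae, and variation among germlings probably dominates the biomass. Although that cause is unproven, liquid replicates of this fungus can correlate at only about 0.1 on the same sugar. A similar value between sugars would therefore reveal almost nothing, and inferring two distinct sets of genes would mistake noise for specificity.

The screen should be run from conidia to conidia on agar, where replicate correlations of about 0.6 are a reasonable, if lightly supported, expectation. Fresh spores are split into a reference and replicate plates of each sugar, and new spores are harvested and mixed after about 84 hours at 28 °C. Because this also selects for spore production, glucose serves as the matched control. Once replicates are seen to agree, a defect is called when fitness is below −1.5 and its t-like statistic below −3 against both the reference and glucose.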